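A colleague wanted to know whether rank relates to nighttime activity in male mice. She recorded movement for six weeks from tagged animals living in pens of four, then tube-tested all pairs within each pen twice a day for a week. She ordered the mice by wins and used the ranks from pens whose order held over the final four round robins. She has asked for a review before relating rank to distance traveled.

The ranking procedure is appropriate. The first thing to ask of tube data is whether the opponents had any opportunity to form relationships. When unfamiliar males are housed apart and encounter each other only in the apparatus, a week of testing can leave the order unsettled, and resident-intruder sessions should come first. Here the opponents occupied the same pen for six weeks, sharing space and food. The tube was therefore sampling relationships with a long history, and there is no reason to add staged sessions.

Her scoring is also sound. Every pair met equally often, so win counts are comparable, and requiring four unchanged round robins protects against a lucky run. Since laboratories report mixed results on how well tube ranks settle, she should make the routine check that her winners repeat more than the half expected by chance, and state how many pens met her criterion.

She can proceed with the activity analysis, comparing animals within pens because each rank is relative to penmates.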